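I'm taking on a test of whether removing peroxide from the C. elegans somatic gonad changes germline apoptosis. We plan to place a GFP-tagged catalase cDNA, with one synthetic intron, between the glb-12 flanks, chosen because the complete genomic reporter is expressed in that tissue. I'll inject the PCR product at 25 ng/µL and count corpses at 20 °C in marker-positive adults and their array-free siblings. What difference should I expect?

Before predicting any biology, I notice that we're treating the DNA on either side of a gene as though it held all the directions for expression. A reporter containing the entire gene can't show that. Some directions may be internal, and when they are removed, an intended treatment may never reach its tissue. The experiment then compares two effectively untreated groups.

Our treatment is catalase, and the removed DNA includes every glb-12 intron. The marker would tell me only who carries the array. As designed, I expect no difference attributable to gonadal catalase, whether or not peroxide matters, and we might abandon a sound hypothesis.

I can be that definite because glb-12 is a known case. Its flanks give somatic gonad expression only in the company of its native introns, which probably contain enhancers. Our synthetic intron is no replacement.

The cassette can stay as it is. I'll make three short PCR products from genomic DNA, one for intron 1, one spanning introns 2 and 3, and one for intron 4. Once purified, each goes into the mix at 2–6 ng/µL, with the catalase still at 25 ng/µL. The size of the improvement hasn't been quantified, so I'll examine at least ten animals from several lines against the genomic reporter and fragment-free lines, and begin counting corpses only once I can see tagged catalase in the somatic gonad.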